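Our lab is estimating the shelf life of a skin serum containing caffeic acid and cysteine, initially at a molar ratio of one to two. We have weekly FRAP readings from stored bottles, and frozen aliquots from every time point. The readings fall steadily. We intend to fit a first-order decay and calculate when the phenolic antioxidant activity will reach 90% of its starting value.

The fit assumes that signal stays proportional to phenolic activity. In fact, the reading is S = F × (P + T), where P and T are the separate phenol and thiol responses and F is an assay bias. Even with T small, twofold thiol can make F about two, and nearly five for your pair. Recycling arithmetic with one or two electrons per thiol tends to predict too little.

Neglecting T gives ln(S/S₀) = ln(P/P₀) + ln(F/F₀). As cysteine oxidises in storage, F sinks towards one, so the signal could fall by more than half with the caffeic acid intact.

You therefore need F = 1 and T = 0. Treat each aliquot with mercury(II) acetate before the reagent, at about 2.5 moles per mole of remaining thiol. Find that dose from the clear plateau of a dose series. Mercury is highly toxic and requires hazardous-waste disposal.

Masking is unproven in your serum, so confirm an unaltered blank and agreement within about 10% with a cysteine-free formulation. Fit ln(P/P₀) = −kt, giving a shelf life of 0.105/k. Track total capacity separately with CUPRAC, which is nearly additive.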